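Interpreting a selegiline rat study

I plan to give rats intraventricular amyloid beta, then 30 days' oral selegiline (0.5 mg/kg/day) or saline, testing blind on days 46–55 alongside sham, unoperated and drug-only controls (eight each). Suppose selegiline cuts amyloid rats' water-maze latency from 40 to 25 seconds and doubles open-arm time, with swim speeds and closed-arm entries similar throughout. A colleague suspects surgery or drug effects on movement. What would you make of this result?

My first question is what separates the two amyloid groups besides the drug. Both had the same surgery and daily dosing, so any motor cost of the injection should cancel. It would fail to cancel if selegiline specifically relieved a surgical or amyloid-induced motor deficit, but then the saline-treated amyloid rats should be slower than the sham and unoperated animals, and they aren't.

Could selegiline simply be stimulating them? It yields amphetamine-type metabolites, but these clear quickly, and on this schedule testing appears to begin about two weeks after the last dose. MAO-B inhibition is irreversible and could partly persist, so I'd rely more on the measurements than on the washout. To cut latency from 40 to 25 seconds along the same route, rats would have to swim 60% faster, which could hardly hide within similar swim speeds. They must be reaching the platform by a path roughly 35–40% shorter. Likewise, general hyperactivity sufficient to double open-arm time should raise closed-arm entries, and those are unchanged, even in the drug-only group.

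I also wonder whether the two benefits are independent, since a less anxious rat may leave the pool wall sooner and find the platform earlier. That could contribute, and wall-hugging time in the existing tracks would show how much. It bears on why performance improved, though, and does nothing to revive the motor explanation.

I would read the result as selegiline improving spatial learning performance and reducing anxiety-like behaviour in amyloid-treated rats, with movement an unlikely explanation for either. I'd show the colleague the swim speeds, path lengths and closed-arm entries, then use the sham group to judge how complete the recovery is and the drug-only group to judge whether the benefit is specific to amyloid injury.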